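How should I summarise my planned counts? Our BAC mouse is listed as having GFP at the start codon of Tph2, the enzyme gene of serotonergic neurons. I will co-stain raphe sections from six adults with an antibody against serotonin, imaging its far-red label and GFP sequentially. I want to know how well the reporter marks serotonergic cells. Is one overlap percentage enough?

**Best answer.** Most people would ask about bleed-through, but sequential imaging of such distant colours takes care of that.

The subtler issue with any confirmation is whether it can fail along with the original test. Two antibody-based maps of protein binding to DNA tend to miss the same sites, possibly because other machinery obstructs both.

Reporter co-staining becomes circular when GFP carries an undocumented piece of the native protein and the antibody recognises that piece. This requires an antibody against the targeted gene's protein. Yours detects a small transmitter molecule, which no scrap of Tph2 attached to GFP would supply.

Go ahead with ordinary counting, but give two percentages. Divide double-positive cells by all green cells to describe what the reporter labels, and by all serotonin-positive cells to describe its coverage. Calculate both for each mouse, then report the mean and spread across the six.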